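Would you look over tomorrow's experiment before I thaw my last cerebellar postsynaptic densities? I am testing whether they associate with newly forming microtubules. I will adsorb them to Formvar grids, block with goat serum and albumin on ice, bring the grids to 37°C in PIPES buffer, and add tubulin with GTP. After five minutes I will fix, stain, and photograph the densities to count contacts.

Your grids reach 37°C in plain buffer, having seen blocker only on ice. Such film can remain adhesive when warm, trapping microtubules beside densities and mimicking binding. Replace that buffer incubation with 15 minutes at 37°C in 10% goat serum, with protease inhibitor cocktail at 1:100, then rinse briefly and add tubulin. This should coat any sites that warming exposes, although the mechanism is unconfirmed and the support largely qualitative. Before thawing anything, try it without densities: unblocked grids should carry microtubules, while doubly blocked grids should carry very few.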